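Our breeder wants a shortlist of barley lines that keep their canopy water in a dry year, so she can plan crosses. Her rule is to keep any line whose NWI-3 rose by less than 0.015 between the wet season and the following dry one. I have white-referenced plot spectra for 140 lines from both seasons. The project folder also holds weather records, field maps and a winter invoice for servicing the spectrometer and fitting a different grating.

The grating changed between the two seasons I am supposed to subtract. Every line's rise could therefore include an instrument offset at 970 nm, which a white panel does not reliably remove. A constant offset would preserve the ranking but change who passes her cutoff. Overreading R970/R880 by just 2% would use up about two thirds of the allowance.

There is too little evidence to guess even the direction of the shift. I'll ask whether a unit with our former optics can be borrowed, noting that it only approximates the original. Both units must view the same barley at the same moment, across our full moisture range, with identical height, viewing field, panel and smoothing.

Old minus new, graphed against the pair average, tells me what to do. A level scatter means adding the average difference to the dry-season values, while a trend calls for Deming regression. I'll verify on withheld plots, recompute the rises and flag lines within the combined uncertainty of 0.015.

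Failing that, she gets within-session rankings and an explanation of why her cutoff cannot be applied.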